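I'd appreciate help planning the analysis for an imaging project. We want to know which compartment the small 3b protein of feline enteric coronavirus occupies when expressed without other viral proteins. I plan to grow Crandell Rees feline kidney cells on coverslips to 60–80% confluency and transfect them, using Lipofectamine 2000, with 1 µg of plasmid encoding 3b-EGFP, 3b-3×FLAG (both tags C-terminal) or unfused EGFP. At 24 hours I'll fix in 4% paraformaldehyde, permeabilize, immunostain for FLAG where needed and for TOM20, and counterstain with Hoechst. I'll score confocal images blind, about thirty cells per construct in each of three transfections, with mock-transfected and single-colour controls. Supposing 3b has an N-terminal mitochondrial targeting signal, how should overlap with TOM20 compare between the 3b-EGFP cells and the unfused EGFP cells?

Overlap with TOM20 should be clearly higher for 3b-EGFP. Expect green tubules and puncta that follow the mitochondrial network, whereas unfused EGFP will fill the cytoplasm and nucleus without mitochondrial enrichment. Your C-terminal tags leave an N-terminal signal free to work, so 3b-3×FLAG should match 3b-EGFP, which would also show that the bulky tag isn't responsible.

Could kidney cells sort 3b differently from the enterocytes that the virus normally infects? That would require the signal to depend on some tissue-specific partner or modification. Mitochondrial targeting signals are read by import machinery shared across cell types, so your feline line should handle this one normally.

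For the analysis, calculate Pearson's coefficient within each cell's cytoplasm, or the ratio of mean tag intensity inside and outside a TOM20 mask. Diffuse EGFP covers mitochondria too, so enrichment is more informative than simple overlap. The ratio should be near or below one for EGFP and well above one for 3b. Average the cells within each transfection and compare constructs using those three replicates.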